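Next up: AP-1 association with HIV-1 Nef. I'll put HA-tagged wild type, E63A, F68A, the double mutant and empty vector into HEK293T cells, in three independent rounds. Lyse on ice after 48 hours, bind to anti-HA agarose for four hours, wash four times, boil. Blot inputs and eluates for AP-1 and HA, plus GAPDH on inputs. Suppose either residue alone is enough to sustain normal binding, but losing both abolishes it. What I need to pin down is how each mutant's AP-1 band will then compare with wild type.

If either residue is sufficient, then E63A still binds through F68, and F68A still binds through E63. I need to ask whether the amount recovered on the beads will follow that binding.

My first concern is that the substitutions could lower Nef abundance, giving less AP-1 with no change in affinity. A twofold drop might make a single mutant look partly impaired, but mimicking complete loss would take something like tenfold. These residues lie in or just after the acidic cluster, at the edge of the folded core, so I doubt that alanines would destabilise the protein that much. The HA blots of inputs and eluates would also reveal it directly.

Next I wonder whether anything saturates or washes away. Roughly, a few million transfected cells might supply a microgram or a few of Nef, within or near the capacity of a usual portion of anti-HA agarose. Filling the beads would simply equalise the bait. Nef probably outnumbers endogenous AP-1, but after lysis it is diluted to roughly tens or hundreds of nanomolar, and adaptor contacts of this kind tend to be micromolar. I therefore expect only a small fraction of AP-1 to be captured, with no ceiling to hide differences. Four washes will lose some complex, but equally for proteins that bind equally. They would spoil the comparison only if wild type fell to the empty-vector level, and concentrating the eluate onto a sensitive blot usually leaves room for low recovery.

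I expect E63A and F68A each to give an AP-1 band about as strong as wild type, and the double mutant to give little or none, matching empty vector. Input AP-1 and GAPDH should be similar throughout, with comparable HA in the four Nef samples. Expressed as background-subtracted AP-1 per eluted HA, that is roughly 1, 1 and 0 relative to wild type.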